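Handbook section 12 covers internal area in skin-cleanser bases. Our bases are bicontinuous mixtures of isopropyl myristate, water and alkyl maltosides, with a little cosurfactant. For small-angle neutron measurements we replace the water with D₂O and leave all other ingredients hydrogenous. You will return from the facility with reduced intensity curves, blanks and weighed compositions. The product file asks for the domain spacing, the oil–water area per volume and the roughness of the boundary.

1. Obtain the period d and correlation length ξ from a Teubner–Strey peak fit. These are the most dependable numbers, although multiple scattering can reduce ξ.
2. Fix the incoherent background independently, because a floating one can swallow excess signal. Subtract it and provisionally fit I = Kq⁻⁴exp(−q²t²).
3. Plot q⁴exp(q²t²)I against q and require a plateau beyond the peak. This step matters most. Bulky sugar headgroups probably add film-like scattering, which lowers the roughness t and inflates the area even in a good-looking fit. A shoulder that survives reasonable changes in background and t means the model fails. Never crop it out.
4. Compute S/V = πφ(1−φ)K/Q, where Q = ∫q²I dq and φ is oil volume over oil-plus-water volume.
5. Compute a = (d/2)(S/V)/[φ(1−φ)] to compare the area with the spacing. Bicontinuous geometry gives about 6–7, so clearly higher values suggest inflation.
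6. With a plateau, file S/V and t as apparent, because the one-step model may still be biased. Without one, withhold t and omit S/V or flag it as probably too high. Always file d and ξ.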